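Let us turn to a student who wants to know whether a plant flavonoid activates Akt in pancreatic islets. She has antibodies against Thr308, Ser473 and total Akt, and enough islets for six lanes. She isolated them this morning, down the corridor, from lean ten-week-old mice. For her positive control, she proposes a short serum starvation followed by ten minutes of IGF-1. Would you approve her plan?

These islets came out of healthy mice a few hours ago, and that decides the answer. You would hesitate over cadaveric human islets that had been shipped and cultured. Those often respond poorly to IGF-1, partly because prolonged mTOR/S6K1 activity inhibits IRS proteins. There you might add MSDC-0160 with the ligand for 90 minutes, checking the benefit yourself because laboratories disagree. Her tissue has no such history, and she has no reason to expect that block.

So yes, approve it. She should rest the islets, starve them briefly, and give matched groups vehicle or 100 ng/mL IGF-1 for ten minutes at 37°C. Then she washes them cold, lyses them with phosphatase and protease inhibitors, and runs her blot. She divides each phospho signal by total Akt and compares it with vehicle.

You should expect a clear rise at both sites. Once she has seen it across independent isolations, she has her control and can read the flavonoid lanes beside it. A sensitizer would only give her another variable to explain.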